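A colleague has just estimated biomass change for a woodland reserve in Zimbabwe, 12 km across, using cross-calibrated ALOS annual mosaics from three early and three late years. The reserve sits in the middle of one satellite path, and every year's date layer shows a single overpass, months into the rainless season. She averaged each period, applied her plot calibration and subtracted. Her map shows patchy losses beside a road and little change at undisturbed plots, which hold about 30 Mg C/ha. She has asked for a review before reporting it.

Keep the simple averages and report the result with its uncertainty. Annual mosaics cause trouble when a map spans paths acquired under different conditions. Differencing then produces bands of false gain or loss, which moisture regression may not remove, probably partly because of the provider's own adjustments. The remedy there is to compare all early–late pairs and give less weight to years with locally unusual path combinations.

Here, each year contributes one overpass across the entire reserve, always well into the dry season. No seam crosses the map, and no wet acquisition stands against a dry one. The flat undisturbed plots support that reading. A percentile screen would flag the most extreme pairs even if all were sound, and would merely discard useful observations.

For the final version, she should document the ordinary workflow:

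1. Convert the six images to linear power, apply the same valid-data mask to each, and aggregate to a cell size suited to her plots.
2. Take the equally weighted mean of the three early images and of the three late images. Average their acquisition dates in the same way.
3. Apply the plot calibration to both means.
4. Calculate annual change as (late biomass − early biomass) / years between mean dates. Multiply by cell area and sum to obtain the reserve total.
5. Estimate measurement noise from year-to-year scatter at the undisturbed plots, and carry it through together with uncertainty in the biomass equation and sensor cross-calibration.
6. Compare the roadside losses with patrol records or optical images, as for any change map.

Her stands are below the range where L-band backscatter levels off, around 50–75 Mg C/ha, so the conversion is appropriate. The report should mention that multi-year means can conceal damage lasting only a year or two. Nothing needs reprocessing.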